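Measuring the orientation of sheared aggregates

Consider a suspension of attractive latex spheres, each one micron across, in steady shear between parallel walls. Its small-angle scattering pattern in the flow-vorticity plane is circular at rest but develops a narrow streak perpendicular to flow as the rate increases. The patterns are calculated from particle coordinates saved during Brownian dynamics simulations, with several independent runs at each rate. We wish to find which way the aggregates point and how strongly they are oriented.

When such a streak is photographed through rheometer plates, it may come from the glass or optics, and sample-free images at several plate rotations are needed before it is interpreted. These patterns, however, come directly from coordinates. No light has crossed a fixture, so the ordinary analysis applies, with the streak included.

1. For each steady-state configuration of N spheres, calculate S(q) = |Σ exp(iq·r)|²/N, summing over particle positions r. Use wavevectors in the flow-vorticity plane that are compatible with the periodic box, and omit q = 0.
2. Average over configurations within each run. For identical spheres, the single-particle form factor is isotropic and contributes no preferred direction.
3. Choose a band of q corresponding to aggregate dimensions, using 2π/q as a guide to length. Keep this band fixed at every shear rate.
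4. Average S within equal bins of azimuth φ, measured from the flow direction, to obtain I(φ). Use means, because a rectangular grid puts different numbers of points in different bins.
5. Locate the two maxima and measure their widths. An elongated object scatters most widely across its short dimension, so maxima at 90° and 270° indicate aggregates extended along flow.
6. Calculate the anisotropy A = −Σ I(φ)cos(2φ)/Σ I(φ). It is zero for a circular pattern and approaches one when all the intensity lies perpendicular to flow.
7. Plot A against shear rate, taking the uncertainty from the spread among independent runs and using the resting value as the reference.

A rise in A can be read as increasing elongation or alignment of the aggregates along flow. Both contribute, and inspecting the saved configurations helps to distinguish them. Report the box size and q band with the result, since the anisotropy depends on the length scale examined.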